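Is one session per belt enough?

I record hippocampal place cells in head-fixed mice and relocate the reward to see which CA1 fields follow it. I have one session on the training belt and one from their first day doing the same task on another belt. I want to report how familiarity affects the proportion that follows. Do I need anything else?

Best answer: Yes. Keep training on belt two until its lap count equals belt one's, then relocate the reward again. Your present comparison mixes novelty with environment order, and a second environment can remain mostly goal-referenced even when well practised. A return toward the original proportion favours novelty, whereas a lasting excess favours history. Never pool the two belts as familiar.

Support for this lasting bias is limited to a little tactile-belt evidence. Virtual reality can preserve spatial coding with only a small goal increase. Nobody knows why labs differ, so test your own preparation.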